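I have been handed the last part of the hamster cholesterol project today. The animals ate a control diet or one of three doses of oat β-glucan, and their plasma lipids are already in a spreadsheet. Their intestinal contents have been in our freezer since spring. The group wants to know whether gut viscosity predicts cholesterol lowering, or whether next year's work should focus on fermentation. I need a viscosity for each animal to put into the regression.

Ordinarily I would thaw, spin and measure, but freezing can flatten β-glucan samples to control viscosity, and my regression would then wrongly steer us toward fermentation. I will read each supernatant unheated and after 10 minutes sealed at 80°C, mixed and cooled, at identical temperature and shear rate. Controls get heated too, because they also thicken. I will report both sets and use the excess over heated controls as my predictor. That only captures recoverable thickening, and support for it is slim, so I want a few fresh samples for comparison.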